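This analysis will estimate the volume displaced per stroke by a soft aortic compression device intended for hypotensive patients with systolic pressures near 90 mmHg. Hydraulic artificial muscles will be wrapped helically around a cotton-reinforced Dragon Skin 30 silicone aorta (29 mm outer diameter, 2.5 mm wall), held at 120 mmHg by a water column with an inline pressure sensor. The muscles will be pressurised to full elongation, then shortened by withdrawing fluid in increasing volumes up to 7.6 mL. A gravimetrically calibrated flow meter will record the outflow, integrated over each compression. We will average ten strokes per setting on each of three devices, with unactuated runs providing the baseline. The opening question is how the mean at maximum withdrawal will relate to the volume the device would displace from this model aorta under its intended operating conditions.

Let's draw the force balance. Withdrawing fluid lets the stretched muscles recoil, squeezing against the silicone wall and the water pressure. Our rig supplies 120 mmHg, about 16 kPa, whereas the intended patient supplies about 12 kPa at systole and less in diastole. We are testing against at least a third more pressure, and subtracting unactuated runs cannot correct that.

Would the prescribed withdrawal fix the stroke anyway? It would if the muscles were rigid pistons, but they are compliant and pull by elastic recoil. Near maximum withdrawal, their remaining tension is lowest, so the load helps determine where shortening stops. At 90 mmHg, we expect them to close the tube further.

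Could the extra distension at 120 mmHg compensate by providing more water to expel? Unreinforced, this wall would gain roughly 3% in diameter over those 30 mmHg. The cotton should reduce that considerably, making full compensation unlikely.

We should therefore expect the mean to underestimate displacement from this model at the intended pressure. The shortfall may be modest, but it depends on muscle and wall stiffness, so we cannot simply scale by 120/90. We should repeat at 90 mmHg, lowering the column from about 1.63 to 1.22 m, and at diastolic pressure if compression is timed there.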